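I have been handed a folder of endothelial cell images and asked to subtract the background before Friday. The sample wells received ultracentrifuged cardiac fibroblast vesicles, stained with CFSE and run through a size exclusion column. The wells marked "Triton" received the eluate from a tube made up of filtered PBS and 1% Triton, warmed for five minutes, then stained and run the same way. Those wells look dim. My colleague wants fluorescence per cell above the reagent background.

CFSE marks protein and a sizing column selects large particles, whether or not they are vesicles. That is why a pellet briefly treated with Triton can still light up cells: vesicles may survive, or aggregates may carry the dye. But this tube held only buffer and detergent before staining. It never contained a pellet, so there was nothing to survive or clump. I can treat it as an ordinary reagent blank. I will subtract its mean fluorescence per cell from the sample values and report cell-associated CFSE signal above reagent background.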